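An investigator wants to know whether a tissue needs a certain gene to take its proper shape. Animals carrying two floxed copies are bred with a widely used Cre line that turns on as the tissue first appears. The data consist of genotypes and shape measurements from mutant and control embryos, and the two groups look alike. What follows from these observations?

Shape reflects the gene product remaining. Let p be the fraction of alleles deleted. Pairing deletions within cells gives at most p null cells, while spreading them gives at least max(0, 2p − 1). Thus p = 0.8 leaves 20–40% of cells functional, possibly supplying their neighbors. Early onset does not fix p, so a later driver may uncover a missed phenotype.

Therefore, measure p in the tissue as it forms and try an independent driver. Experience is mixed, so check each pairing. Until loss is demonstrably near-complete, report only that this genotype showed no detected defect.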